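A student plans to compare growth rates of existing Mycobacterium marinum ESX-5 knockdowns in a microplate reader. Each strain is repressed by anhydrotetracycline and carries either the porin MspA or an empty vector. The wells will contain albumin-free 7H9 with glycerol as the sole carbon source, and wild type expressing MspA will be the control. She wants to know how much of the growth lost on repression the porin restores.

**1. Why might this design underestimate rescue?**

The medium may inhibit the porin strains. In at least one M. tuberculosis ESX-5 knockdown expressing MspA, either zinc or copper at its normal 7H9 concentration inhibits growth, while iron does not. In albumin-free glycerol 7H9, that strain has a long lag even when unrepressed, so rescue looks partial. Wild type with the same porin grows normally, which means the student's control could not be relied on to reveal the trouble. Whether her M. marinum strains share the sensitivity needs testing.

**2. What should she run before the main plate?**

She should prepare standard 7H9 base and a self-made base, each with 0.5% glycerol and 0.01% tyloxapol and without albumin-dextrose. From the self-made base, she should omit the 1 mg/L ZnSO4·7H2O, the 1 mg/L CuSO4·5H2O, the 40 mg/L ferric ammonium citrate and the sodium citrate. Removing just copper would probably fail to help a sensitive strain, since zinc is enough to inhibit it.

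She should then grow each porin strain beside its empty-vector partner in both media, with matched antibiotics and starting densities and no anhydrotetracycline. She needs to compare whole curves, because a maximum growth rate can hide a lag.

**3. How does that plate determine her medium?**

If a porin strain keeps pace with its partner in standard 7H9, she keeps that medium and returns to the metals if rescue under repression is partial. If it falls behind only in standard 7H9, she measures rescue with neither zinc nor copper added.

Wild type must be grown in the same medium, since the benchmark may drop, as it does for M. tuberculosis. Should growth be too weak, restoring 40 mg/L ferric ammonium citrate is the first thing to try, though it is not known to help. Her first plate will therefore be the unrepressed comparison in both media.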